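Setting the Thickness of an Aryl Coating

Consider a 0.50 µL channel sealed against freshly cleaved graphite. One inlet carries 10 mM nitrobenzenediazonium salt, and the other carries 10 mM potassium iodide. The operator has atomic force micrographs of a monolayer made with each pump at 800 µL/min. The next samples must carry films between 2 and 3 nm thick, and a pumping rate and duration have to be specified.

Growth depends on the concentration of aryl radicals beside the graphite. Rapid pumping leaves little time to generate them. Sluggish pumping allows the byproduct iodine to collect and trap them. Where trapping dominates,

[radical] ≈ production rate / (k[I₂]), with k ≈ 10¹⁰ M⁻¹ s⁻¹.

Thickness therefore passes through a maximum, and either extreme can yield a monolayer. Extrapolation toward low flow can overpredict it two- to threefold.

First locate that maximum. Mean residence time equals channel volume divided by total flow, so a starting value of 0.2 seconds requires 150 µL/min here, or 75 per inlet. Run 25, 75 and 225 µL/min per inlet for five minutes each. Scratch to bare graphite and compare step heights at matching positions, extending the range if an outer setting wins.

Then hold the best flow and increase the duration, which delivers more radicals at an unchanged solution composition. Allow minutes for 2 nm and hours for 3 nm.

The iodine mechanism is inferred, and the optimum is poorly mapped, so each new channel needs its own bracket.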